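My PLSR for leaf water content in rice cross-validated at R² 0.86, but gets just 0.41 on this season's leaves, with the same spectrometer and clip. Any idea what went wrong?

Most likely the 0.86 was optimistic, with the model partly learning features of the original season. This happens easily when scans from the same leaf, plot or date fall in both training and test folds, or with too many components. Rerun the validation leaving out whole dates or plots. If it falls toward 0.4, refit using that grouping and fewer components.

Then plot this season's predicted against measured values, and compare RMSE and bias.

- If RMSE is similar but the water range is narrower, the model is fine, because R² falls with the range.
- A tight line with an offset or wrong slope suggests a measurement change. Check the white disc, clip background, preprocessing, delay before weighing and drying protocol. Ask which leaf face was scanned each season too. Wheat's faces can give different water readings and rice's might, so scan a few leaves both ways if unsure. A slope and bias correction may be enough.
- More scatter, or clusters by variety or growth stage, suggests leaves unlike your training set. Check whether they fill the window and fall outside the old PCA scores.

The usual repair is to add 30 to 50 of this season's leaves, spanning wet to dry, then refit and test on separate plots. If you have leaf areas, try predicting water per area, which usually transfers better than percent water or relative water content.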